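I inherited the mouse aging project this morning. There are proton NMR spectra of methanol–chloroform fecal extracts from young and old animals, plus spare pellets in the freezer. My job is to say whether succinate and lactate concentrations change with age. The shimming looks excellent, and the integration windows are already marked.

Good shimming tells me nothing about what lies underneath. Broad material at 1–5 ppm can survive extraction, pad my integrals unevenly, and imitate an age effect. If overlaid baselines diverge, I'll make 3 kDa ultrafiltrates from matching pellets of both ages. From every point in the original spectra I'll subtract the lowest intensity within W on either side, then zero the empty first sixteenth by subtracting its mean throughout. Starting at 175 Hz, I'll choose the single W that best reproduces the filtrates' baselines. Only then will I integrate, leaving out water.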